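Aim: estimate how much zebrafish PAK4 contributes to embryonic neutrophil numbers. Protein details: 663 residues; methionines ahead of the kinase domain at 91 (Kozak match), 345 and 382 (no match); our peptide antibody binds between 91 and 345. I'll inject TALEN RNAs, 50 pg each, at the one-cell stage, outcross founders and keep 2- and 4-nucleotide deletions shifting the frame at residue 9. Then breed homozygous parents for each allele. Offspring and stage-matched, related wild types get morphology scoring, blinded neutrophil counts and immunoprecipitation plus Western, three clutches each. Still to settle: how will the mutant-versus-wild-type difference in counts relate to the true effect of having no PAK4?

Both deletions shift the frame at residue 9, so translation from the normal start gives only a useless peptide. Breeding from homozygous parents also removes maternally supplied wild-type RNA and protein, and having two outcrossed alleles guards against unrelated TALEN damage.

Could a downstream start leave working kinase that I would never see? Methionine 91 is the credible candidate, because it is fairly early and has a Kozak match. Its product would retain the kinase domain, but it would also contain our epitope. At 573 residues it would run at roughly 63 kDa, against roughly 73 kDa for full-length PAK4, so the planned immunoprecipitation and Western would reveal it.

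Only products starting at 345 or 382 would escape the antibody. Ribosomes would have to pass the favourable start at 91, scan at least another 750 nucleotides past any out-of-frame AUGs, and then initiate in a poor context. That is unlikely to supply enough kinase to mask a phenotype, especially if nothing is detectable from the much better start at 91.

With PAK4 clearly detected in wild types and neither the full-length nor the shorter band in mutants, the difference in counts should be a fair estimate of the effect of having no PAK4, within clutch-to-clutch error. A similar reduction in both alleles would give the size of that effect, and matching wild-type counts would mean that embryos reach normal neutrophil numbers without it.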